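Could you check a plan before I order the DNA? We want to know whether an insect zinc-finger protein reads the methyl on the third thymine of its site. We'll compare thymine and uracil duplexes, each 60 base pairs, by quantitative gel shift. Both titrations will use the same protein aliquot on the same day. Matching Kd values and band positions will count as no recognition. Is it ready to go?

The usual objection is uncertainty about how much protein is active, but with a shared aliquot that factor cancels from your ratio.

My concern is that you close off one source of an effect and then ask only whether the effect persists. Any fallback will make that source look smaller than it is. Plant biologists meet this when mutants that pass RNA poorly between cells still show its bleaching effect around veins, probably because it also arrives in the sap.

Your protein's fallback could be a slightly different hold on locally distorted DNA. That needn't move the band, so both your criteria could be met while you wrongly dismiss the methyl. I can't say that a zinc finger will do this, as the evidence is from one phage repressor.

Still, swapping in uracil can barely change Kd even where the methyl is read, apparently because the complex compensates, so enlarge the order. Add cytosine and 5-methylcytosine at that position, each opposite guanine, and measure all four affinities in replicate. End-label one strand and digest the thymine, uracil and methylcytosine duplexes with DNase I, alone and with saturating protein. Compare the free lanes first, then look for differences that emerge on binding. Accept a negative only if both affinity comparisons are flat, binding is still specific and the footprints match.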